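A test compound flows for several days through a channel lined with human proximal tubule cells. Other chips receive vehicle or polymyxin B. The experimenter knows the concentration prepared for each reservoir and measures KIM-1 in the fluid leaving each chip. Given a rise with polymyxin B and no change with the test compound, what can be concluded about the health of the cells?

At steady state, effluent concentration is approximately K = N × s / Q, where N is the number of releasing cells, s is release per cell per unit time, and Q is flow. At equal flow:

K(test) / K(vehicle) = [N(test) / N(vehicle)] × [s(test) / s(vehicle)].

A ratio near one constrains only the product. Because s depends on expression and regulated shedding, injury need not increase it much, and cell loss can be offset or hidden by noise. Polymyxin B appears nowhere in this equation, so its response cannot determine either factor. Indeed, K can stay flat at ten times a concentration that causes death, although evidence is limited and the frequency unknown.

Survival must therefore be measured separately. Stain chips at each dose, plus controls, with calcein AM, ethidium homodimer-1 and Hoechst 33342. From at least three random regions per tubule, obtain each chip's percent viability: 100 × (nuclei − dead cells) / nuclei.

Unchanged survival could still reflect failed delivery. Hence measure parent and metabolites by LC–MS/MS in inlet medium, effluent and lysates. Only negative direct measures with demonstrated exposure support "no detectable injury."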